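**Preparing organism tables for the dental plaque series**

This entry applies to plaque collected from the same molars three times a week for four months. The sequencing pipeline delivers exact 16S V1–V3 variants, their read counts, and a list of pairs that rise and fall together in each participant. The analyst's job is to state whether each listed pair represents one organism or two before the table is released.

Search both sequences of every pair against whole genomes, because that evidence decides the call. A steady ratio with uncorrelated residuals can come from two species packed into the same plaque structure. A slowly wandering ratio can come from gene copies carried in unequal proportions by several strains. The search can overturn either impression.

1. **Confirm the candidates.** Require strong correlation within a participant in raw reads and relative abundance, because uneven depth and normalization each create artifacts.
2. **Choose the genomes.** Classify both variants with the Human Oral Microbiome Database and note their percent identity. Download genomes for both taxa and their near relatives. A single representative 16S gene per species would hide the alternative copies you need to see.
3. **Run BLAST locally.** Tabulate the top full-length hit for each variant in each genome, with coordinates. Partial hits can omit the distinguishing bases.
4. **Record one organism** when the variants track tightly and match perfectly at separate loci in one genome. Annotate drift as a possible mixture of strains.
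5. **Record two organisms** when each fits a different taxon and matches the other's genomes poorly, regardless of the ratio. Compare that gap with the spread among those genomes' own copies, normally around 1% or less. Merging would erase an organism and an association, which might reflect either interaction or common habitat.
6. **Record the pair as unresolved** when similar variants never appear in the same genome, and release both totals. Absence says little, since drafts collapse repeated operons and the resident strain may have no assembly.
7. **Audit merges.** A genome with three copies of one variant and one of the other predicts reads near 3:1. A sample with plenty of just one variant casts doubt on the merge.
8. **Sequence the participant's isolates when a conclusion depends on the call.** These rules have no established error rate, and a reference proves only that sharing a cell is possible.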